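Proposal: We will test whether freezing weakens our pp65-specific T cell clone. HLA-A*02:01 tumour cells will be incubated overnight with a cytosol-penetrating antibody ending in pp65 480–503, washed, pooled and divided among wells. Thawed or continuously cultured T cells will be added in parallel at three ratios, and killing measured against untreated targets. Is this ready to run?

Review: The readout responds to antigen whether or not it has been inside the target. Such measurements exaggerate any claim about location, much as a microscope can assign a protein to one membrane pit when it really sits on the rim of the next. Because this fusion stops at the epitope's last residue, it can load surface MHC-I directly, and killing would overstate cytosolic delivery.

For that to mislead, however, the conclusion must depend on the route. Yours concerns the T cells, and both preparations meet targets from one pool. Whatever share of the epitope arrives from outside, it is the same for both and cannot create a difference between them. The 13–16 native downstream residues needed for a delivery assay are unnecessary here. Keep 480–503, match the viable T cell numbers, and run the comparison as written.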